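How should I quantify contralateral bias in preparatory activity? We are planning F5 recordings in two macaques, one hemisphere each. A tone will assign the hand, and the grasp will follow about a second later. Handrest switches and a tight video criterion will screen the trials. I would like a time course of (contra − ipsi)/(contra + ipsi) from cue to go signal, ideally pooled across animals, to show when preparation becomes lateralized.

Your index will register any firing difference between instructions, including one related to movement. Even trials passing a 1–2% stillness threshold can contain motion that predicts the hand, roughly three times in four. That is established for only one macaque, and not all do it. Such motion can accompany transient hand tuning just after the cue, which your plot would present as early lateralization. The movements may cause that transient, but a real signal peculiar to the animal or hemisphere could look identical.

1. Store continuous motion for both hands, referenced to a period before the tone.
2. In each monkey separately, decode the instructed hand from accepted trials with a cross-validated linear classifier. Cover both cue and delay. This step determines how you can read the index.
3. Repeat with shuffled labels. If real labels reliably do better, you have a possible confound.
4. Plot the index for each monkey, and see whether any early peak also occurs in an animal with uninformative motion.
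5. Where motion is informative, recompute the index using contralateral and ipsilateral trials matched for motion. Compare it with equally sized random subsets, since discarding trials makes tuning harder to detect anyway.
6. For the pooled figure, run demixed principal component analysis on the pooled data and on each monkey. Keep pooled components that correlate at 0.6 or more with a component in every animal, and reconstruct activity from them. This largely removes an animal-specific hand transient while preserving F5's delay tuning, at a cost of about 5% of the variance, mostly unrelated to hand. The resulting agreement is partly built in and does not show that movement caused what was removed.

If motion decodes at the shuffled level, read the index as preparatory. If it decodes better, exclude from your preparation claim any bias that disappears only with matching, and present the surviving bias as a candidate cue or selection signal.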